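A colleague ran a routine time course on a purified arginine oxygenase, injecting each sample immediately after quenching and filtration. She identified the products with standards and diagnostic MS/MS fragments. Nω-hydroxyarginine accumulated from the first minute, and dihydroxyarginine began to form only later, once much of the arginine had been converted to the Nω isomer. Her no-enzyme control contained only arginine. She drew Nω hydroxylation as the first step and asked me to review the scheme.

Her reading is sound. A monohydroxy species can be mistaken for an intermediate when dihydroxyarginine forms and then loses a hydroxyl during incubation or handling. Where that is possible, one lets the protein-free sample stand and measures which species grow. Here, however, the Nω isomer accumulated before any dihydroxy product formed, so there was nothing to break down into it. The blank also shows that its formation requires enzyme. I told her to keep arginine → Nω-hydroxyarginine → dihydroxyarginine as her working scheme and go ahead with the write-up.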